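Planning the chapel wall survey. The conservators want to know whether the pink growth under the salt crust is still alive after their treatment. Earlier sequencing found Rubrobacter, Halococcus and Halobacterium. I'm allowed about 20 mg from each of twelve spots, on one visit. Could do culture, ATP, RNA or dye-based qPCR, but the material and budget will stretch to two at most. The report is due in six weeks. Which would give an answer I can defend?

I'd choose culture and RNA. Growth is the strongest evidence of survival, and RNA offers supporting evidence for organisms that won't grow. ATP is quicker for repeat monitoring but cannot tell you whose it is, while salt and mineral particles make dye-based qPCR hard to validate on 20 mg.

Sample beneath the crust and include, if possible, eight treated spots, three untreated pink spots and one unaffected spot, plus a field blank. Without untreated material, negatives mean much less. Split each sample in half, keeping the culture portion at room temperature and putting the RNA portion on dry ice.

Plate within a day or two. Use haloarchaeal medium with 20 to 25% salt, and dilute tryptic soy agar with about 5% salt for Rubrobacter, suspending separate portions in matching saline. Plate dilutions too, to reduce any biocide carryover. Incubate bagged at 28 to 30 °C for four to five weeks, identifying pink colonies by sequencing as they appear.

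Extract RNA with bead beating, treat with DNase and run group-specific 16S RT-qPCR with no-RT controls and a recovery spike. Practise on spiked salty plaster before the visit.

Report matching colonies as survival, RNA alone as possible survival because ribosomal RNA can outlast death, and double negatives as no viability detected. Keep the plates another month and allow for an addendum, since Halococcus can be very slow.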